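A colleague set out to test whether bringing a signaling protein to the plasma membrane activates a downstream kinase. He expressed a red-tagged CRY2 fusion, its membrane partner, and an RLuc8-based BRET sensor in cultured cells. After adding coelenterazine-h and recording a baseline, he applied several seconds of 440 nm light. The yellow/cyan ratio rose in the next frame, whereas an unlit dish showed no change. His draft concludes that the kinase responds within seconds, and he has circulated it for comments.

The conclusion is premature because the stimulus can produce this result by itself. Light near 440 nm suits CRY2, but it also suppresses emission from RLuc8 and coelenterazine-h, which takes up to about two minutes to recover. The substrate absorbs in this region and may be responsible, although the mechanism is unsettled.

A ratio cancels only equal proportional losses. Here, the observed ratio equals the undisturbed ratio times (1 − y)/(1 − c), where y and c are the fractions of yellow and cyan lost. Whenever c exceeds y, the sensor appears activated.

He should repeat the experiment as follows.

1. Above all, replace the stimulus with one 100 ms pulse at 490 nm, through a filter that rejects light around 440 nm. An irradiance near 55 µW/cm² is a reasonable start for driving signaling without disturbing the donor.
2. Use the red tag for focusing and field selection, so that CRY2 remains inactive until the pulse.
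3. Calculate dose as irradiance times duration, and calibrate it on this microscope. Keep the lowest dose that reliably shifts the tag from cytoplasm to membrane, which demonstrates activation without relying on BRET.
4. Deliver that pulse to cells that have the sensor and substrate but lack CRY2. Their ratio should not move. His unlit dish says nothing about what light does to the reporter.
5. Plot cyan and yellow individually. A sudden cyan drop that fades within two minutes is a warning, but true increases in energy transfer also cost cyan, so the control in step 4 decides the matter.

If an actuator forces him to stay near 440 nm, he should minimize the dose, time the recovery in sensor-only cells, and discard the affected frames.

These recommendations rest on limited evidence from HeLa cells. Other wavelengths might work better, and short, dim 440 nm pulses might be harmless. He should measure the effect locally and check again after changing luciferase, substrate, or photoreceptor.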